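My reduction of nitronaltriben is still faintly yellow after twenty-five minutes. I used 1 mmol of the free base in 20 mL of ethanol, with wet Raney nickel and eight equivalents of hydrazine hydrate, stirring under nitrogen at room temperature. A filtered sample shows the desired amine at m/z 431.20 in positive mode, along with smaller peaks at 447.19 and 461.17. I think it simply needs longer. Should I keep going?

Yes, keep going. Chlorinated amine at +34 Da is a concern when phenolic morphinans are hydrogenated over Pd/C in HCl, but your free base, ethanol and hydrazine hydrate supply no chlorine. The extra ions fit remaining nitro compound (461.17) and the hydroxylamine intermediate (447.19), so the reduction is just unfinished.

Stir vigorously and sample again at about an hour. Once the yellow has faded and both ions have disappeared, filter through Celite. Wash with ethanol, methanol and hot methanol, always keeping the pyrophoric cake wet, and concentrate the filtrate.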